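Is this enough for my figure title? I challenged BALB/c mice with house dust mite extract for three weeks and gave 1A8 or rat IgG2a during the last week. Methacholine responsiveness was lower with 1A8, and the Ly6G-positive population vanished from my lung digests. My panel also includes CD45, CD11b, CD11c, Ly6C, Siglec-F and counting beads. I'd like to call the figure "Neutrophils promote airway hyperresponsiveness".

Not yet. In allergic lungs, many eosinophils can express Ly6G and be lost with 1A8 too. Regate without Ly6G, which your injected antibody masks, and compare absolute counts between groups. Eosinophils are CD11b-positive, Siglec-F-positive and CD11c-low, with high side scatter. If only neutrophils fell, your reading is supported. If eosinophils also fell, run anti-CCR3 against its own isotype, confirming equal or greater eosinophil loss with neutrophils intact. Should that also lower responsiveness, eosinophils could explain both results. Should it do nothing, neutrophils are implicated. Meanwhile, use "Anti-Ly6G treatment reduces airway hyperresponsiveness".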